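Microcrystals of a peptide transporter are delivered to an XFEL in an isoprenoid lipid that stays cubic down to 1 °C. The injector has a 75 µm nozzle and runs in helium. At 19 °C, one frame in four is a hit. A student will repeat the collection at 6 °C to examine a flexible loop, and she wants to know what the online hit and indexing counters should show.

Hits arise when randomly scattered crystals lie in a pulse's path, so their frequency depends on both crystal concentration and stream thickness.

**1. Why might the hit counter change although the nozzle does not?**

Cold can stiffen the lipid. The stream then comes out broader and builds into lumps instead of being cut off by the pulses, which can lengthen the path enough to give around twice the hits.

**2. How can she forecast the change?**

She should film during X-ray exposure, since beam-off footage misses much of the effect, and average dozens of diameters per temperature. With cold-to-warm diameter ratio r and warm hit fraction H, the forecast is 1 − (1 − H)^r. Supposing r = 2, hits go from 25% to 44%. This approximation has had little testing, so a few minutes of cold data should refine it.

**3. Would a lower indexing percentage mean she is losing data?**

It need not. The single-crystal share of hits, −(1 − H)ln(1 − H)/H, would slip from 86% to 74% as overlaps increase. Multiplying by the hit fractions shows usable frames climbing from about 22% to 32%.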